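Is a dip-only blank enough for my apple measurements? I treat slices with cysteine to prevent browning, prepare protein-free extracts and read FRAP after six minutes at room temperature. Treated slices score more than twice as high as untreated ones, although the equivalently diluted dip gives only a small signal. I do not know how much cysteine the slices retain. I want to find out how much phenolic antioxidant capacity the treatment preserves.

No, because that blank misses what cysteine does when phenolics are present. In FRAP, a twofold molar excess of a small thiol can roughly double the expected signal, and with caffeic acid the factor can approach five. Much of your apparent preservation could be assay bias. A correction of one or two electrons per cysteine would probably be too small, so mask the thiol instead.

First, gauge the problem. Assay untreated extract and cysteine separately and together at several ratios, with matching final concentrations. The percentage error is 100 × (mixture − sum)/sum. Expect the worst relative errors where phenolics are scarce.

Next, add mercury(II) acetate to the extracts before the FRAP reagent. It removes cysteine's direct response along with the interaction. It is highly toxic and must go into hazardous waste. The target is about 2.5 moles per mole of thiol, but since your carryover is unknown, run a dose series and pick the plateau where the tubes stay clear. Readings rise below one equivalent through incomplete masking, and above 2.5 through turbidity.

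Then check that mercury does not move the blank, and that a masked phenol and cysteine standard reads within about 10% of the phenol by itself. If both checks pass, compare the masked values for treated and untreated slices.

If you also want a total that includes cysteine, use CUPRAC, which is close to additive. Add 2 mL of diluted extract to 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, wait 30 minutes and read at 450 nm. ABTS is a poorer substitute because it can err by up to a third either way.

The error sizes come from only a few pure compounds, so let your own additivity test settle them for apple. Keep removing protein too, because mercury does not fix its interference.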